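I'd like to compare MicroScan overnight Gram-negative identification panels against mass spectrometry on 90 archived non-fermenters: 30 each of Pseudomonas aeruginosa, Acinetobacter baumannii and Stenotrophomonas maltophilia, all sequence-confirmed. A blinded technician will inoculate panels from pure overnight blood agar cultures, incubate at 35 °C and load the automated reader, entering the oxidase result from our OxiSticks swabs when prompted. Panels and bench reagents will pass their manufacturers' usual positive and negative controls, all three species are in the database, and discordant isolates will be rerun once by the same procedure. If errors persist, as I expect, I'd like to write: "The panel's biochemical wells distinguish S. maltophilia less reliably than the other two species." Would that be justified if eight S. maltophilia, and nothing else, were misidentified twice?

If the wells really distinguish S. maltophilia poorly, I would expect repeatable errors concentrated in that species. Eight of 30 against none of 60 fits, and is far too lopsided to blame on chance. Sequence confirmation, pure cultures, blinding and database coverage deal with wrong reference labels, mixtures, expectation and a missing entry.

But the reader's answer also depends on the oxidase result, which comes from a separate swab and is entered by hand. Could that produce errors in just one species? P. aeruginosa is strongly positive and A. baumannii is negative, so both should be straightforward. S. maltophilia is conventionally treated as negative, yet some isolates give positive or delayed reactions, depending on the reagent, medium and reading time. If the database expects a negative, a positive entry could push it toward another non-fermenter even when every well has reacted appropriately.

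The controls would not catch this, since they show only that the swabs work on clear positive and negative organisms. Nor would the rerun, because the same isolate on the same agar with the same kind of swab will probably give the same result. I could therefore see exactly these eight repeated failures with nothing wrong in the wells. Correct mass spectrometry calls would not locate the fault either.

I don't know that the swabs will read positive, but the explanations are cheap to separate. With the well readings held fixed, an identification rescued by changing only the oxidase entry points to a mismatch between swab and database. One that stays wrong with a negative entry implicates the well profile or its interpretation.

So the sentence would not be justified as it stands. I would record each oxidase entry and reinterpret the discordant profiles with oxidase set to negative before blaming the wells. Until then, I would write only that the MicroScan workflow, using OxiSticks oxidase results, repeatedly misidentified eight of 30 S. maltophilia and none of the other 60 isolates.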